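A hasty reader, seeing proteins leave the Golgi compartment at normal speed in cells lacking the sorting factor AP-1, would call that factor dispensable. In fact, cargo drains away through tubules that depend on microtubules. Disrupt the microtubules and the defect appears. In general, an unchanged total can conceal a changed route.

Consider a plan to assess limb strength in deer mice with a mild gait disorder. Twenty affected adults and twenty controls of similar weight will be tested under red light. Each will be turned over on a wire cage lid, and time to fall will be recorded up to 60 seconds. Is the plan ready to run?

This plan also measures only an end result, which a fallback could sustain.

| Golgi export | Hanging test |
|---|---|
| Exit speed | Time to fall |
| Normal sorting | Active gripping |
| Escape through tubules | Passive support from bars |
| Factor seems dispensable | Strength seems normal |

The plan needs additions. Impaired laboratory mice can achieve normal lid times, probably by limiting movement, hooking their hind paws and wrapping their tails. Whether deer mice do so needs checking, and until then even a well-powered null cannot exclude marked weakness.

Film a pilot with paws and tail visible, and score those behaviours. If the groups differ, or most animals last the minute, give three trials on a rod too narrow to walk on, starting at 3 mm, above padding. This adds demands on coordination as well as removing holds, so confirm that practised controls succeed. Record time to fall, lifting of the hindquarters and travel, with arrival at a post counted as success.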